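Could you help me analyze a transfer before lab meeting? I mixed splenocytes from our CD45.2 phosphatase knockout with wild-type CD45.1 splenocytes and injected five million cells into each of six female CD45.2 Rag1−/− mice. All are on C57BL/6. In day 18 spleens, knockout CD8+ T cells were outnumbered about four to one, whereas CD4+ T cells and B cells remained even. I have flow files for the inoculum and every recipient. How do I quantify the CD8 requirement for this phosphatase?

The usual approach is to normalize to input and assign the remaining skew to the gene, but that assumes two wild-type donors would stay even. In these hosts, wild-type CD45.1 CD8+ cells can finish two- to tenfold ahead of wild-type CD45.2 cells while CD4+ and B cells remain balanced. Your whole pattern could therefore arise without a knockout. Agreement among recipients offers no protection, because the bias is reproducible too.

At lab meeting, call the CD8 skew confounded with congenic background, and say that the other lineages showed no detectable effect in this assay. Then proceed as follows.

1. Repeat the transfer with an added group receiving wild-type CD45.2 cells, ideally from the knockout's littermates, mixed with the same CD45.1 preparation. Match hosts, sex, dose and harvest day. This group matters most and belongs in every repeat.
2. Measure each lineage's ratio at input and harvest. For every recipient, calculate L = log2[(CD45.2/CD45.1 at harvest)/(CD45.2/CD45.1 at input)].
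3. Subtract mean control L from mean knockout L, and report a confidence interval with experiment as a block. This assumes that marker and gene effects multiply. From an even input, your L would be about −2. Controls at −2 would leave no estimated effect, while controls at −3 would suggest a twofold knockout advantage.
4. Choose group sizes from the variation in your controls. The bias is too variable for a borrowed correction, and the evidence for it is narrow, so measure it in your colony.
5. Check that any effect follows genotype when you swap markers. Alternatively, put same-marker knockout and wild-type cells into separate hosts, although that can miss defects requiring competition.
6. Obtain absolute counts and measure division and death before claiming impaired expansion, since ratios can move without net growth.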